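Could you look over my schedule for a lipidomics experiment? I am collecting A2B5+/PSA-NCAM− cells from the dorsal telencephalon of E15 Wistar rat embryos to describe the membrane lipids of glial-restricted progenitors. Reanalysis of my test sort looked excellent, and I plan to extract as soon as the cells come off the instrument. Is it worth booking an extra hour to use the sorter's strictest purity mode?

Book a week of incubator space instead. Roughly four fifths of your cells will be postmitotic neurons that truly are A2B5+/PSA-NCAM−, so purity mode will keep them and their lipids. Put the sorted cells on fibronectin/laminin and feed them serum-free DMEM/F12 with N2-type supplements plus 10 ng/mL bFGF. Split them twice over about seven days, keeping only attached cells. The neurons stick less well and die off. Extract once a parallel well is free of βIII-tubulin+ cells, and report the lipids as those of culture-expanded progenitors.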